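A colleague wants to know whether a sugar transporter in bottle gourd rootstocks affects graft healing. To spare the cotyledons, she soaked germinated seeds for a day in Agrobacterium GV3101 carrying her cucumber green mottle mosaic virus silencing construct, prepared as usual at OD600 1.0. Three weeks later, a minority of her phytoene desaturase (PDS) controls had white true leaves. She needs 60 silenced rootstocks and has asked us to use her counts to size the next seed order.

Counts like hers arise from a full day of contact between young tissue and bacteria, and they depend strongly on bacterial density. Her OD600 of 1.0 suits leaf infiltration, but in a long soak silencing often peaks far lower. Ordering from these counts could mean buying about four times the seed she needs.

I recommend fixing the density first. She should resuspend the cells in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, then dilute to OD600 0.4, using stock volume = final volume × 0.4 / stock OD600. A plain one-day soak can suffice, without vacuum, surfactant or cysteine.

Evidence for that exact optimum is limited, so she should check her cultivar with replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, each with a matching empty-vector control. At three weeks, she should divide usable bleached seedlings by seeds treated and select the best density. Her order is 60 divided by that fraction, plus an allowance for germination and grafting losses. Transporter knockdown still needs confirming by RT-qPCR at grafting age.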